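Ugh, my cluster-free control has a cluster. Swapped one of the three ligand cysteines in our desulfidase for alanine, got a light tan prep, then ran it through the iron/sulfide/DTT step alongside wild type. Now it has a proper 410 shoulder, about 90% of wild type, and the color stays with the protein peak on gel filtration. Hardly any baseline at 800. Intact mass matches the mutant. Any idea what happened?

You most likely built a cluster on the mutant during reconstitution. Losing one cysteine can weaken a site without abolishing it, so a single mutant isn't a dependable cluster-free control. With plenty of iron and sulfide, the other two can hold a cluster, perhaps with DTT, sulfide or water filling the vacancy. The tan prep suggests it already had some bound. The low 800 nm baseline and comigration argue against much colloidal iron sulfide, though a 410 shoulder doesn't establish the cluster type or that it works.

Here is what I'd do next:

- Compare A410/A280 for both proteins straight after purification, with matched air exposure. Any defect should be clearer before reconstitution.
- Exchange both reconstituted proteins anaerobically into thiol-free buffer and follow their spectra for a few hours and overnight. Faster loss from the mutant indicates a weakened site. No change is less informative, because bound DTT can carry through.
- Reconstitute both without DTT, prereducing and desalting the proteins first. If only wild type loads well, thiol rescue is the likely explanation.
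- Measure iron and labile sulfide per protein. About four of each supports a [4Fe-4S] cluster, while less could mean partial occupancy or a smaller cluster. EPR before and after dithionite helps distinguish those.
- Assay activity with and without DTT, normalized to cluster content. The mutant may keep much of its activity, which wouldn't rule out that cysteine as a ligand. It could also be loaded yet dead, since catalysis probably depends on a properly positioned open iron site.

For the cluster-free control you need now, use apo wild type. Treat it anaerobically with about 10 mM EDTA and 2 mM dithionite until the color is gone, desalt, and confirm by iron analysis. Reconstitute a portion to show that activity returns and stripping hasn't simply ruined the protein. Include a protein-free reconstitution carried through the same cleanup, especially if your assay detects sulfide.

If you also want a genetic control, replace all three cysteines, check that the protein still folds, and reconstitute it identically. Should that one load too, look for adventitious binding at other cysteines or a His tag, if present.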